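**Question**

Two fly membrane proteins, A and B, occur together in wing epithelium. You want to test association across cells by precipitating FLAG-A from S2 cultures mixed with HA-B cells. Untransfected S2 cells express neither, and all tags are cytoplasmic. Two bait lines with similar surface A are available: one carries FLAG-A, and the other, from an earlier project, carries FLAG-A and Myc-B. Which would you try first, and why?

**Model answer**

Tags might be thought to obstruct binding, but these lie inside the cell, away from the contact.

The real issue is that one option takes a protein out of its usual assembly. Adjacent structures can contribute contacts or maintain a binding shape, and without them a true partner may be rejected. Similarly, a protein fragment purified by unfolding can keep both its binding motifs yet barely engage the weaker one, possibly because the structure that aligned them is gone.

Here the potential support is B in the same membrane as A. The first line lacks it, and could repeatedly give a blank that suggests no association across cells. This is only a suspicion for flies, resting on one mammalian pair, β8 integrin and neuropilin 1.

Choose the second line, because a bait may capture a neighbour's partner only when its own cell expresses that partner too. Blot specifically for HA, as Myc-B could be recovered from either arrangement. HA per recovered bait must exceed empty-neighbour and combined-lysate controls, and a mix without bait must be clean. To settle the suspicion, compare the first line alongside it. Signal from both would make B in the bait cell unnecessary, whereas signal from the second alone would support that requirement.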